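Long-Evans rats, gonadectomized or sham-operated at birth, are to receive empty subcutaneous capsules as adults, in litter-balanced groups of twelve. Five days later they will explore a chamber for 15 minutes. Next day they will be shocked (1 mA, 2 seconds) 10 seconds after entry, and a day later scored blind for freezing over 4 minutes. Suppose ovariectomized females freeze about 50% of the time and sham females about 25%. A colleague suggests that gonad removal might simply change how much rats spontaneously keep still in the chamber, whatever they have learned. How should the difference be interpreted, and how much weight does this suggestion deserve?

Your colleague's idea has a real basis, because ovarian hormones increase activity and ovariectomized rats often move less. However, walking less is different from freezing, which requires the absence of all movement except breathing. Unshocked rats in a chamber they have visited briefly mostly sniff, rear and groom, freezing for roughly a few percent of a short test. To explain your gap, ovariectomy would have to add a full minute of complete stillness in four minutes. That is unlikely, and you can check it by scoring the opening minutes of pre-exposure if you record them.

The other procedures offer little to produce such a gap. Neonatal anaesthesia, surgery and separation from the dam can affect later fearfulness, but the shams share them. The empty capsules deliver no hormone and, assuming they are silicone, would absorb too little steroid to matter against continuing ovarian secretion. The implantation anaesthetic will have cleared well before day five, and any remaining soreness applies to both groups, as do handling and chamber odours.

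The shock could also feel somewhat different without ovaries, but 1 mA for two seconds is well above flinch and jump thresholds, so a modest sensitivity shift is unlikely to double freezing. Ten seconds is also too short to learn much about a new chamber, which means conditioning should depend largely on retrieving the previous day's memory and linking it to the shock.

I would interpret the difference as stronger conditioned contextual fear in females lacking ovaries from birth, and give spontaneous stillness little weight. This comparison does not separate forming the context memory from associating it with shock or expressing the fear. Nor does it tell you whether the ovaries act during development or in adulthood, which would require hormone replacement or later ovariectomy.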